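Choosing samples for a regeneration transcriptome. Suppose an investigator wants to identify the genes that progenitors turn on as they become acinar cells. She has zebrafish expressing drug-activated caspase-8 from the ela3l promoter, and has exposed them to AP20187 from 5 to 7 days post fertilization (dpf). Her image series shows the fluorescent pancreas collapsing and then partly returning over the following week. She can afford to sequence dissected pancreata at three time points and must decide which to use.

The age at ablation has to be settled before the collection times, because it determines which cells build the new tissue. Acinar tissue proliferates rapidly until about 7 dpf, even though ela3l is already strongly expressed. Treatment during that phase leaves several percent of the tissue, probably from immature cells that express the transgene only once the drug is gone. Sequencing the regrowth would risk attributing the expansion of these survivors to progenitors. A late image gives no warning, since both partial and near-total ablations recover to around a quarter of normal volume in eight days.

She should therefore prepare a new series as follows.

1. Expose larvae to 5 µM AP20187 from 7 to 9 dpf, keeping vehicle-treated siblings. Under different rearing conditions, first label untreated animals with EdU for 48 hours at successive ages, and pilot ablations on either side of the decline in labeling.
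2. Image at washout and 2, 4, 6 and 8 days later, supplying EdU for the 48 hours before each sample.
3. Calculate remaining fraction = treated volume / age-matched control volume. Assess completeness on days 2–4, when dying material has had time to clear.
4. Count cells using a nuclear reporter to exclude fluorescent debris, and verify the loss by qPCR for ela3l and trypsin.
5. Require that cells positive for both reporter and EdU be nearly absent through day 4. Otherwise, postpone treatment further.
6. Choose sequencing times from this curve. Expect about four days of little recovery followed by acceleration, which makes days 2, 4 and 6 reasonable candidates, each with matched controls.

A ptf1a reporter will reveal a handful of spared, ela3l-negative cells in the pancreatic head, so dissections must include that region. These are the probable progenitors, but establishing their contribution requires permanent lineage tracing. The 7–9 dpf window is likewise a working choice and has not been shown to be optimal.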